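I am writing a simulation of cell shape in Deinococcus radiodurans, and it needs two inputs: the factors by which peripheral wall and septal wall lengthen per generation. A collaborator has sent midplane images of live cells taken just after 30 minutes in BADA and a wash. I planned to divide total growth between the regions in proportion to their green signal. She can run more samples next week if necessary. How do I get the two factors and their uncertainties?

Ask her for the extra samples. Under these conditions BADA marks the outer wall and hardly marks septa, even though they grow. Weighting by fluorescence would assign almost no expansion to septal wall, and every simulated shape would inherit that error. Instead, use the boundary between labeled and unlabeled wall as a landmark over one generation.

1. Label exponential cultures at 30 °C with about 30 µM BADA. After 15 minutes, add Nile Red to 15 µM so that septa can be seen. Wash 15 minutes later.
2. Image a portion at once. View the channels individually, since the weaker red can be hidden in an overlay, and confirm that septa lack green signal.
3. Incubate the remainder for one measured doubling, roughly 130 minutes in rich medium, and image another portion. Continuous imaging with both lasers risks arresting the cells.
4. Select 40–50 freshly separated, symmetric pairs per time point from independent cultures. None should show new ingrowth, and starting cells should have completely green outer walls.
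5. Fit ellipses to the membrane outlines. With semi-axes a and b, integrate √(a²sin²t + b²cos²t) over the parametric angle t to obtain each arc. Green length is the perimeter minus the unlabeled arcs.
6. For single starting cells, record green length G₀ and red-only septal length R₀. For later daughter pairs, record exterior green length G₁ and exterior red-only length R₁, which is the former septum. Leave out the newly built septum.
7. Use median(G₁)/median(G₀) as the peripheral factor and median(R₁)/median(R₀) as the septum-derived factor. Test each change with Mann–Whitney, and calculate the factors for each culture to estimate their spread. Expect both to exceed one.

These inputs hold only if labeled cultures double normally and BADA stays where it was incorporated. Construction of the next septum needs its own term in your model. The staining pattern rests on little evidence and its cause is unknown, so do not skip step 2.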